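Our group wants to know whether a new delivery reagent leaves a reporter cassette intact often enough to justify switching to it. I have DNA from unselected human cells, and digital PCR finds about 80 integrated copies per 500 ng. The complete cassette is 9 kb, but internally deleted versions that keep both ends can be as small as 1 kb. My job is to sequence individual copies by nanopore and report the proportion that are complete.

That proportion depends on 9 kb copies surviving amplification beside 1 kb ones. Compounding guessed efficiencies over forty cycles predicts a short-product excess of thousands-fold, which would push me to fractionate scarce DNA. That is far too pessimistic for PCR split into short, purified rounds, probably because fresh reagents and artifact removal keep long templates amplifying. I will keep the sizes together.

1. I will set up six independent 50 µl reactions with 500 ng each, pre-amplify for six cycles with LongAmp Taq and outer primers, and clean with 1.0× beads.
2. I will tag both ends in two cycles, using nested primers carrying unique molecular identifiers (UMIs) and universal tails. Cleanup uses 0.9× beads in a buffer favoring fragments above 1.5–2 kb.
3. I will amplify all the tagged product with universal primers for ten cycles, extending for ten minutes at 65°C.
4. I will clean with 1.0× beads, elute in 30 µl, and move 10 µl into fresh mix, continuing until four rounds are done. This splitting matters most.
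5. I will look for bands up to 9 kb and calculate library input as fmol ≈ 1,515 × ng / mean length in bp.
6. After sequencing, I will use filters that admit 1 kb reads, group by UMI pair, discard chimeric pairings, and aim for about 15 reads per consensus.
7. I will merge similarly sized sequences above 99.5% identity, since pre-amplification gives one template several UMIs.

I expect to recover roughly a tenth of the copies. Identical intact cassettes will merge, and only recurrence across reactions shows multiple originals, so my proportion will be approximate and may undercount them. I will compare deduplicated lengths with a small limiting-dilution set, which also under-recovers long templates, and fractionate only if long products are actually missing.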